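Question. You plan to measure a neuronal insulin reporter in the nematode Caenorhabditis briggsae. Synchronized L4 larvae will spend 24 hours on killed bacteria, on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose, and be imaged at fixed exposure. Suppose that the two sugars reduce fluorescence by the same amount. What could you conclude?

Model answer. Bacterial breakdown of the sugar is the obvious concern, but these bacteria are dead.

More important is that a single mock treatment must represent everything nonspecific. A mock that itself triggers the response narrows the contrast, making a real effect look like background. When pain-activated neurons are tagged in mice too soon after an injection, even saline labels many cells, because handling and the needle excite the same brain region.

Here the mock is L-glucose, which has the chemical reactivity of D-glucose as well as its osmotic strength. The tie suggests that metabolism is unnecessary, but calling it osmotic could discard a true glucose response. In C. elegans, both forms lower a neuronal insulin reporter at 40 mM, although sorbitol does not. In C. briggsae, that is a possibility to test.

The cause is therefore unresolved, because L-glucose cannot serve as the only osmotic control. Run 40 mM sorbitol alongside the other three conditions from the outset. Similar decreases with all three solutes would point to osmolarity. If sorbitol stays near water and each glucose differs directly from sorbitol, the evidence would favor glucose itself.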